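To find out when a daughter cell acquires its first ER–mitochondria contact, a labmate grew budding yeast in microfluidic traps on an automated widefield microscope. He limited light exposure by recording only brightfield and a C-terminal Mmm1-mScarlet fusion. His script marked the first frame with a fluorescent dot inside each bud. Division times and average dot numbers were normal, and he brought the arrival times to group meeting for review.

A dot appears wherever tagged Mmm1 concentrates in the ER membrane, and in roughly a quarter of cells some do so without mitochondria or the remaining ERMES subunits. One such dot could trigger the script before any mitochondrion enters the bud, while barely changing average numbers. He should rerun the traps with tagged Mdm34 or Mdm12 plus a matrix marker, collecting stacks and accepting only dots that stay beside a mitochondrion for at least a minute. Until then, his times describe only the appearance of Mmm1 foci.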